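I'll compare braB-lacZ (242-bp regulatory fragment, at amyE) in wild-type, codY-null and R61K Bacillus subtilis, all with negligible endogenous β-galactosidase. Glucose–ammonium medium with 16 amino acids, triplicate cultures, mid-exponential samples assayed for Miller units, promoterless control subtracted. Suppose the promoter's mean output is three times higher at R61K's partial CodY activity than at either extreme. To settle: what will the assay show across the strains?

I picture a cell shortly after dilution into this medium. It has glucose, ammonium and plenty of amino acids, so wild-type CodY becomes strongly active. An R61K cell has the same food but a weakened regulator, and the null has none. The intermediate activity is set by the mutation, so I don't have to catch a fleeting nutritional state. Minute by minute, each cell makes β-galactosidase and dilutes it by growth, and at mid-exponential density it should still be well fed.

Could it still carry enzyme from the starter culture? After four or five doublings, only roughly 3 to 6% of the starting activity per unit of biomass remains, so an ordinary dilute inoculum leaves little memory. Growth rate also affects accumulation, but R61K would have to grow around three times faster than the others to cancel its higher synthesis rate, which is implausible here. At harvest the cell may briefly run short of oxygen or nutrients, but a few minutes, especially in the cold, barely alter an enzyme pool built over generations.

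I also wonder whether my cell resembles its neighbours. Partial CodY activity might leave some cells strongly on and others off. That would matter for a claim about the typical cell, but Miller units report the population mean, which is exactly the quantity supposed to triple. Three times as many active cells and three times the output in every cell give the same reading, so even strong bistability would not change the answer.

I expect a peak in R61K, with background-subtracted Miller units about three times those of both wild type and the codY null, which should be similar to each other. The assay should show the non-monotonic response faithfully, although comparing wild type and null alone would have suggested that CodY has no effect.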